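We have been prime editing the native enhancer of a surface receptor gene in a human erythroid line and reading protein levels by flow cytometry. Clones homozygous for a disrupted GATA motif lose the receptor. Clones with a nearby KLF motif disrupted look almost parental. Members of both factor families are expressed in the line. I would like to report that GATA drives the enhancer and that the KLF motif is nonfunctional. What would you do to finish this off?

I would edit the KLF motif in your receptor-negative GATA clones and see whether the receptor comes back. A site can be essential because it shields the enhancer from a repressor. While that shield is intact, removing the repressor's site changes little, so neither of your labels is established yet.

Confirm both edits on every allele, and check that they spare overlapping motifs. Run several independent clones of each of the four genotypes in one session with the same staining and settings. Using background-subtracted median fluorescence, calculate KLF edit minus parental, then double edit minus GATA edit.

Little change in the first comparison with a clear rise in the second indicates that the KLF motif mediates repression which the GATA motif counters. The GATA motif might also activate. A rise in both suggests ordinary repression opposing an activator. If the doubles remain negative, activation is plausible, though another repressor could be involved.

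Depleting the GATA protein is no shortcut, since both explanations predict receptor loss. How often enhancers work this way is unknown, so let the double decide your wording.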